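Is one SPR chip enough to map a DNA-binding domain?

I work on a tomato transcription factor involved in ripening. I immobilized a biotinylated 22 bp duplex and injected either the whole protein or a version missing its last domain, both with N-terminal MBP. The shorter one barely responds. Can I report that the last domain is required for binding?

Best answer: Not yet. MBP might cover a second DNA-contacting surface that the whole protein can manage without but the shorter one depends on. Sharing a tag therefore doesn't make the comparison fair.

Cleave MBP from both, purify it away, and inject again. Failing that, also test both with MBP at the C-terminus. Use duplexes of about 20, 40 and 60 bp, since short DNA can hide a domain's contribution. Either change could reverse your conclusion. Trust the untagged pair most, and write "required" only if binding disappears under every condition.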